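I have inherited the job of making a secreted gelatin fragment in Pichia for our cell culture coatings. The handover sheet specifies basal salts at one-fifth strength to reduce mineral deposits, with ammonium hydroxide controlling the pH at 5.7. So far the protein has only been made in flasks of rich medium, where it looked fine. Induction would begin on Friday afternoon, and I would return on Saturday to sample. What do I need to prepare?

I need ammonium chloride, about 5 g/L, dissolved before I set the pH or add cells. Less phosphoric acid draws in less ammonia, so this recipe loses about four fifths of the normal nitrogen reserve, and I cannot count on pH control to maintain the remainder. Waiting for Saturday's sample is risky, since proteolysis can switch on quickly and digest every bit of gelatin. The starvation explanation hasn't been established, so I will also move induction to the morning and collect ammonium readings and gel samples every few hours.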